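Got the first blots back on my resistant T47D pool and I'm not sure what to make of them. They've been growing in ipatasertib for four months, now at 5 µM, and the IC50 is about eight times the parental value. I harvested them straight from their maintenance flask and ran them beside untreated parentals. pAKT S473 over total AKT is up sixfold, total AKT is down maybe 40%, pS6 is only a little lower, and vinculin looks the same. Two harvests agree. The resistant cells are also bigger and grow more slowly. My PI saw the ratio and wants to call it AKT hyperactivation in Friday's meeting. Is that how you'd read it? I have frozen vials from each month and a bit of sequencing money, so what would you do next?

I wouldn't call it hyperactivation yet. Ipatasertib is ATP-competitive and holds AKT in a phosphorylated but inhibited state, so high pAKT is expected in cells harvested on drug. Lower total AKT also inflates the ratio, making pAKT itself only about 3.6-fold higher. Sustained treatment with this class can lower total AKT in some cells, so that drop may also reflect drug exposure rather than resistance. For Friday, I'd say the pool is eightfold resistant and largely maintains pS6 on drug, suggesting mTORC1 activity that bypasses AKT.

Next, I would do the following:

1. Compare both lines off drug and after 2 and 24 hours in 5 µM, washing the resistant cells out for about three days first. Blot pAKT, total AKT, pPRAS40 T246, pGSK3β, pS6 and pERK, normalizing each to vinculin. Suppressed AKT substrates with persistent pS6 support bypass, while sustained substrates suggest restored AKT signaling or a substitute kinase such as SGK. If total AKT falls in treated parentals or recovers on washout, its loss is probably a drug response.
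2. Repeat the IC50 after two to four weeks off drug to test stability. Use cell counts and growth rate correction, since larger, slower cells distort viability assays.
3. If it looks like bypass, test everolimus and a PIM inhibitor, each with ipatasertib.
4. Thaw the monthly vials to find when resistance appeared, and confirm identity by STR.

Then spend the sequencing money. Stable resistance favors exomes of both lines, looking especially at TSC1, TSC2 and other mTORC1 regulators. Reversible resistance favors triplicate RNA-seq with matched drug exposure.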